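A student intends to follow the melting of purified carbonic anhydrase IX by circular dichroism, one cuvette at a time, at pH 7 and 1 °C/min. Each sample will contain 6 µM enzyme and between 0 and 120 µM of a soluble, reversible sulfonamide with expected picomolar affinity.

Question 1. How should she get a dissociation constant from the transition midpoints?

She should anchor the ligand-depletion model provisionally at the 0 and 6 µM midpoints if Tm goes flat at 1:1 while a weaker reversible control keeps climbing at matched solvent. The rest of the flat region stays out of the fit. If her compound follows the model throughout, she should use every midpoint.

Question 2. Why would including the flat region make the answer worse?

Equilibrium theory says excess ligand should keep adding stability. Some picomolar sulfonamides add none to this enzyme beyond one equivalent, and the model accommodates those low midpoints by inflating Kd.

Question 3. What would justify reporting the anchored value?

She needs a second series, near pH 5, with binding weakened enough that all points fit from that buffer's own ligand-free midpoint. Using the pKa values, she calculates the proportions of sulfonamide anion and protonated zinc-bound water at each pH, then multiplies the corresponding Kd by both. If these intrinsic constants differ by much more than twofold, or the flattening remains, she turns to another assay. Otherwise, she reports her value.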